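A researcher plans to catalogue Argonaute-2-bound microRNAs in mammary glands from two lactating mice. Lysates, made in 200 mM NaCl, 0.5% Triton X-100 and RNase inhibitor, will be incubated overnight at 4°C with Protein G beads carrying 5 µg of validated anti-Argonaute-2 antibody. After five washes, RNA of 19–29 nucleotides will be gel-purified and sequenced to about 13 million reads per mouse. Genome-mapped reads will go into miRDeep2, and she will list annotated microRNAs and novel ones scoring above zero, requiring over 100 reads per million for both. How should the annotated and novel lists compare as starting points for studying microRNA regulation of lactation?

I start with what could still be undiscovered at this abundance. A threshold of 100 reads per million means up to roughly 1,300 reads per mouse, which is a respectably expressed microRNA. Mouse microRNAs are very thoroughly annotated, so I would expect almost every real one at that level to have a name already.

What else could reach that threshold? Lactating gland is packed with ribosomes, transfer RNA and milk-protein messages. An overnight incubation allows some fragmentation despite the inhibitor, and some fragments will stick to beads or associate with Argonaute itself. Washing should leave a library dominated by real microRNAs, but a fragment needs only 0.01% of reads to qualify, and the gel retains anything of the right length. That background barely affects the annotated list, yet it could easily outnumber the few real discoveries.

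Would miRDeep2 remove it? It rejects many ragged degradation patterns, but the genome contains plenty of plausible hairpins, and structured RNAs can yield fragments with sharp ends. A score just above zero is weak evidence, and high read counts themselves raise the score. Agreement between the two mice would not settle it either, because the same fragments would recur.

I therefore expect the annotated list to be a sound starting point, while the novel list will be short and probably dominated by misidentified fragments or variants of known microRNAs. She should base the lactation work on the annotated list. Before pursuing a novel candidate, I would check it against transfer, ribosomal and small nucleolar RNAs, repeats and exons, then require a precise 5′ end and a passenger strand with the expected two-nucleotide overhangs. Survivors would still need enrichment over a control IgG pull-down and, ideally, evidence of Drosha or Dicer dependence.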